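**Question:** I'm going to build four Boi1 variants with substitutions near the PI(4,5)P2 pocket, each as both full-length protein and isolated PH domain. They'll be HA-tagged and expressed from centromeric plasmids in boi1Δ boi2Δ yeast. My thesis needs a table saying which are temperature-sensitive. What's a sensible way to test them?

**Best answer:** Your table will describe a whole range from a few sampled points, so their placement matters. When turning up a stress also turns up something protective, the worst outcome can lie short of the maximum.

Heat strains your variants but also boosts the lipid they bind, possibly rescuing them. With just a cool plate and a hot one, you could list a sensitive variant as fully functional.

Boi1 pocket mutants can in fact fail at 35°C and still grow at 37°C, so sample the middle. Spot serial dilutions at 26, 30, 35 and 37°C with matching wild-type constructs, confirm the incubator temperatures, and read after two days. Run all eight constructs, because a substitution tolerated at 37°C in the whole protein can prevent growth in the domain alone. Repeat any reversal, and give each temperature its own column.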